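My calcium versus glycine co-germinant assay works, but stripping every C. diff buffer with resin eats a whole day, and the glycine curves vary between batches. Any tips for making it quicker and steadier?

I'd drop the resin and call your baseline "no added calcium". Calcium alone takes millimolar levels to act as a co-germinant, but germination seems to need a micromolar trace even with glycine, possibly as a cofactor. Uneven stripping could therefore be unsettling your curves. That's uncertain for resin, so run glycine curves with the same spores in untreated buffer, treated buffer, and treated buffer plus 5 to 10 µM CaCl2, at matched pH. Rescue by that little calcium points to overstripping.

Make one large 5x or 10x stock of high purity HEPES and NaCl in ultrapure water, and store aliquots in plastic. Set the pH carefully, since glycine responses are sensitive to it and resin shifts could also explain your variation. Make single lots of glycine and taurocholate too, adjust the glycine to assay pH, and freeze single use portions. Taurocholate is worth buying at high purity, as it can bring in both calcium and inhibitory bile salts.

If the variation follows spore batches, the likeliest cause is calcium carried in with the spores, which no buffer treatment will fix. Keep the harvest age, gradient, wash count and any heat treatment constant, and wash once more in water just before the assay. Fix the starting OD as well, because germinating spores release calcium that speeds up their neighbours. Spores lacking calcium dipicolinate, such as ∆dpaAB, avoid this, though they need more glycine and lose less OD.

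Keep EGTA out of routine wells and washes, since even a few micromolar can suppress glycine germination and make the calcium signal look essential. To test depletion, titrate 0 to 50 µM EGTA separately. At the lowest dose that largely blocks germination, compare no addition, EGTA, equimolar CaCl2 and both. At least partial rescue, with no stimulation by that calcium alone, supports a trace requirement.

To find the source of variation quickly, cross two spore preps with two buffer batches on one plate at 37°C, using a glycine concentration near the midpoint, where differences show best. Include taurocholate alone, as a response there suggests co-germinant carryover.

From then on, run a reference spore lot on every plate and compare rates relative to it. If the curves still wander, a small fixed addition, around 0.1 mM CaCl2, can swamp the variable background. That much may boost the glycine response, so leave it out when testing glycine as the sole co-germinant.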